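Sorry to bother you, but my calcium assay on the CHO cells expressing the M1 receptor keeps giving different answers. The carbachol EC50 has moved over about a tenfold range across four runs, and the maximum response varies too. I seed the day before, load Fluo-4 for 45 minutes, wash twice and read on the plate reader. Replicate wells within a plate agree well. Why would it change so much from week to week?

My best bet is that receptor number per cell differs between runs. M1 calcium responses usually have a large receptor reserve, so falling expression shifts the EC50 rightwards and eventually lowers the maximum. In order of likelihood:

- Passage number and confluence change expression. Maintain selection, never let flasks overgrow, and seed a counted number, around 40,000 per well in a 96-well plate.
- Dye loading and washing change the signal, and CHO cells pump out Fluo-4. Include 2.5 mM probenecid in the loading and assay buffers, and fix the temperature and delay before reading.
- Carbachol dilutions or leftover wash buffer change the real dose. Use single-use stock aliquots, fresh dilutions and consistent well volumes.

To separate these, run one plate with your current cells and a recovered early-passage thaw, each against old and fresh carbachol. A difference between cultures implicates the cells, while a shift in both implicates the stock. Include ionomycin wells, about 2 micromolar, and express baseline-corrected peaks relative to them. If that steadies the maximum across runs, the variation was in loading or detection.

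If it still drifts, freeze a large batch of assay-ready cells and thaw a vial for each run. Two- to threefold variation in EC50 between days is normal.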